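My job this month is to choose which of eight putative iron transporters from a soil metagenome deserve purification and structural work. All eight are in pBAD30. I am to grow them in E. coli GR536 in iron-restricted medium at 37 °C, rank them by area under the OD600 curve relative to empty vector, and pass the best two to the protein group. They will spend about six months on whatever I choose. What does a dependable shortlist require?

The pairing of GR536 with empty pBAD30 is what catches my eye. This host carries prophage ϕ80, and the empty vector promotes early lysis that an unrelated insert can reduce. All eight clones could beat my proposed baseline without moving any iron, and the protein group could lose six months to an irrelevant gene.

The most useful change is to the controls. I will run plasmid-free GR536 and pBAD30 carrying an unrelated insert beside the candidates. The insert shows what merely filling the cloning site achieves. Because some lysis may remain even then, the plasmid-free host shows whether a clone does better than having no vector at all.

Everything will grow in restricted and replete medium without antibiotic, with readings about every six minutes. Before calculating areas, I will inspect linear plots for stalls or dips below about OD600 0.25, since a single area hides them.

Only clones that outgrow both controls specifically under restriction will enter the ranking. I will confirm the leaders by measuring iron uptake and hand over those that pass, even if that means fewer than two.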